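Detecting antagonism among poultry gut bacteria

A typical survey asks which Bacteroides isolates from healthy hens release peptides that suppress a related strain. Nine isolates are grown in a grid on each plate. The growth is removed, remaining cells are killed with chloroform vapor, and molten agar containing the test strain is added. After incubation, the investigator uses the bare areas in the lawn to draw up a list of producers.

Counting only round halos can miss producers, while crediting the closest spot can create false ones. A peptide that diffuses poorly may lie on the surface and travel with the molten agar, causing real inhibition in streaks and outlying patches.

Examine the full lawn and treat such clearing as unassigned activity. Then plate each possible source by itself, include a control lacking any producer, and look for repeated inhibition regardless of outline. Evidence for this movement is indirect, but it can be checked by seeing whether streaks follow a changed pouring direction.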